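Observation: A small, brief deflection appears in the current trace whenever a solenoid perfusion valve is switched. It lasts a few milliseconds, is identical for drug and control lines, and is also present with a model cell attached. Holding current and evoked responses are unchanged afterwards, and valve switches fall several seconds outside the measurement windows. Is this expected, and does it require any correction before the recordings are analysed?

Yes, this is expected, and the recordings need no correction. The deflection is an electrical switching artefact, produced when the current through the solenoid coil changes abruptly and the headstage picks up the transient. Its presence with a model cell shows that it is not biological, and its identical size on drug and control lines shows that it is unrelated to the solution. Because it ends within milliseconds and falls seconds from the measurement windows, it cannot affect the measured responses.

Analysis can proceed as planned, with the raw traces left intact. The artefact matters only in a few situations:

- If spontaneous or miniature events are later detected across the continuous trace, exclude a short window around each switch, such as 20 ms, so that it is not counted as an event. Apply the same exclusion to all conditions.
- If the analysis script finds peaks or subtracts baselines over whole sweeps, restrict it to the intended windows.
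- If the deflection appears in a figure, either leave it visible or blank it and say so in the legend. Extra filtering would broaden it and could distort fast currents.

There is no need to alter the rig for these experiments. Should a future protocol require measurements immediately after a switch, move the valves and their cables away from the headstage, ideally outside the Faraday cage, and ground the valve housing to the common earth point. The model cell provides a quick way to check each change. Any remaining transient can be removed by subtracting an average of control switches.

The deflection is also a convenient record of when each valve opened. Solution reaches the cell later because of the dead volume in the tubing, so measure that delay once with dye if drug onset times are needed.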